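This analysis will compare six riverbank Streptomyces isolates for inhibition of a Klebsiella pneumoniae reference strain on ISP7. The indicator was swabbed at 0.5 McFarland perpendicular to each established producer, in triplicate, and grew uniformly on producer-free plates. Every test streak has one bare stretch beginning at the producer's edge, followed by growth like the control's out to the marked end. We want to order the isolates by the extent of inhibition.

The ordinary clear gap will serve as the score. That measurement understates activity when an indicator grows near the producer but is suppressed farther out, as can happen with these organisms on ISP7. Here, however, each clear zone starts at the producer and everything beyond it matches the control, so the gap captures all the visible inhibition. We will measure from the producer's edge to the start of growth in millimeters, report each isolate's mean and range across its three plates, and order the isolates by their means.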